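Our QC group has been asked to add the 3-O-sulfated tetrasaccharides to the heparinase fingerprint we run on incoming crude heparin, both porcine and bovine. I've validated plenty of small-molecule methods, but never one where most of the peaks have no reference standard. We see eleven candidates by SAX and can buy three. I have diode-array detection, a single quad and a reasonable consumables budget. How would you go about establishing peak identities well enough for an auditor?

I'd build a characterized in-house reference digest for each species and grade every peak as confirmed, provisionally assigned or unidentified. Peaks defined by relative retention are defensible in a fingerprint, provided your claims match the evidence.

Confirm your three by spiking in the standards on SAX and on a second separation, such as HILIC. For the other eight, digest about 100 mg of heparin, collect and desalt the peaks, and run negative-ion LC-MS for length, sulfate and acetyl counts. Tune on the standards first, since in-source sulfate loss mimics less sulfated species. The diode array at 232 nm quantifies them.

Redigest each fraction to exclude incomplete digestion, then test for terminal 2-O-sulfate with Δ4,5 2-O-sulfatase, looking for an 80 Da loss with a retention change. Cross-check against standards on the diode array, where that sulfate lowers the absorbance maximum by about 2 nm. Don't assign it from glycuronidase resistance, since these tetrasaccharides often resist without it. Agreement with published elution orders adds support, but none of this proves 3-O-sulfation. For peaks that decide lot acceptance, scale up and send a few hundred micrograms to a milligram for one-time 2D NMR. If that is unaffordable, set identity-specific limits only on the confirmed three.

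Validate as usual, stating the assumption of equal molar response, and run the reference digest in every sequence with retention and resolution limits. Keep an evidence file per peak, and freeze years' worth of aliquots, because SAX selectivity shifts between columns.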